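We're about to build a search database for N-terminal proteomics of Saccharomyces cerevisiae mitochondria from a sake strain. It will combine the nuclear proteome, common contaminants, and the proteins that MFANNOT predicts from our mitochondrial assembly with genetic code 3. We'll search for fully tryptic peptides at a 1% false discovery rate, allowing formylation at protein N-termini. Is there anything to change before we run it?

Your search can only recognise the ends that an earlier program has assigned, and that program's rule for ends comes bundled with its translation setting. When such a rule accepts something common in the surrounding sequence, entries acquire false margins, which every later step treats as fact.

Code 3 allows MFANNOT to start at AUA, an unestablished initiator that turns up often in AT-rich upstream DNA. In an extended entry, the real first methionine becomes internal. Its peptide will usually no longer count as fully tryptic, and won't qualify for terminal formylation. You would identify the protein from other peptides while missing the one you want.

Please rebuild the mitochondrial entries in two passes. First locate the genes with code 4 (`-g 4`). Then join their exons and translate them yourself with code 3. Don't use the proteins from the code 4 run, because leucine in place of threonine at CUN, and isoleucine in place of methionine at AUA, would give wrong peptide masses. Once the core genes begin with AUG and their N-termini line up with curated homologs, start the search.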